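Confocal Raman microscopy is used to compare how far liquid crystal molecules turn at different depths when a field is applied. The field, however, also changes the refractive index and distorts the focus, exaggerating differences between depths. Taking an off/on ratio does not remove this error. In general, a stimulus that alters signal generation contributes to the apparent response.

Consider a worked case from cell biology.

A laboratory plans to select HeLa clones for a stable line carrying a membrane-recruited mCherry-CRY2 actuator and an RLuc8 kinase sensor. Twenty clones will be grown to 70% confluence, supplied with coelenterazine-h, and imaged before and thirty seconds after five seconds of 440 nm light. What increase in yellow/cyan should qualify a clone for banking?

The light, like the field, acts on both the subject and the means of observing it. Here it reversibly suppresses RLuc8 emission, possibly by exciting the substrate, and elevates the ratio for up to two minutes. Fractional losses c in cyan and y in yellow multiply the ratio by (1 − y)/(1 − c), so unequal losses survive division. A clone with a useless actuator could pass.

The Raman error is corrected with a reference band, but neither BRET channel is independent of signaling, so prevention is preferable. Screen with one 100 ms pulse of narrow-band 490 nm light at about 55 µW/cm², which still activates CRY2. Treat cells containing sensor and substrate but no CRY2 identically, and verify that their mean change is near zero. Set the threshold above their scatter, and bank clones that exceed it and show mCherry recruitment.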